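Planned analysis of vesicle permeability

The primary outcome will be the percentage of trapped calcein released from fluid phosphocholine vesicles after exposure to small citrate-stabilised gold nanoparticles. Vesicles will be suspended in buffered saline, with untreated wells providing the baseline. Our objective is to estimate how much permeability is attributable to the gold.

In such vesicles, 10 nm citrate-stabilised gold and NaCl together cause rapid leakage, although each alone causes almost none. A steady saline baseline therefore cannot justify attributing release to gold alone.

We will divide one vesicle batch between saline and NaCl-free sucrose, both matched to the internal osmolarity, and test each with and without gold in triplicate. Release will be the gold signal minus its own medium's blank, divided by the Triton X-100 maximum. We expect substantial release only in saline, and will report two estimates, each labelled with its medium.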